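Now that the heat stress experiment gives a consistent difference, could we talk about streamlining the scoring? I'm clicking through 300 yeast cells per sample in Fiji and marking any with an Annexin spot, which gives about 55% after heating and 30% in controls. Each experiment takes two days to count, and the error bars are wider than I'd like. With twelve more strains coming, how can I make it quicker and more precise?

I'd automate it, but tighten the scoring rule first. Untreated budding yeast can expose phosphatidylserine at bud scars, so "any spot" may be counting old division sites. That could explain much of your 30% control, and subtraction won't fix it, because the proportion of mothers can vary and already positive cells hide new damage.

1. Check this in your strain by co-staining with Calcofluor white and reviewing about 50 positives per condition, blind, in z-stacks. If control spots sit on chitin rings, which are scars, count only cells with a spot outside the rings. Keep those on chitin spots, since wounds also accumulate chitin. Exclude debris and tally uniformly stained cells separately. If controls have many, try gentler digestion, keeping 1.2 M sorbitol throughout.
2. Include propidium iodide and count double positives separately, because Annexin also stains ruptured cells from inside.
3. Segment brightfield images with Cellpose or YeaZ, then batch-detect background-subtracted spots in Fiji, masking only the scars. Keep exposures fixed and set the threshold by one rule, such as the 99th percentile of a calcium-free Annexin control.
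4. Validate against about 200 hand-scored cells, and check that the heat effect survives the new rule. You'll need new images if yours lack a scar marker.
5. Measure around 1,000 cells per sample, then spend the saved time on four or more independent cultures. At 300 cells, counting error is already only about three percentage points, so wider scatter comes from cultures or handling.
6. Run the strains in batches, each with wild type and matched unheated controls, and compare the heat-induced increases. Check digestion for each strain, as their walls may differ and scars must stay visible.

A flow cytometer reads 10,000 cells in about a minute, but can't tell scars from wounds, so use one only if microscopy shows that scars contribute little signal.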